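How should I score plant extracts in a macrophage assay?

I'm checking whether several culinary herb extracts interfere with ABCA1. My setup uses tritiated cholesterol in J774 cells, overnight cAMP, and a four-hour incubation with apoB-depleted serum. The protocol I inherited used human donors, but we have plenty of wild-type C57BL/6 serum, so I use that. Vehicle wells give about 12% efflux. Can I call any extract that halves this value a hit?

That cutoff could label a complete ABCA1 blocker as inactive. With mouse serum, the transporter probably accounts for about 1 percentage point of your 12, with a plausible range of 0-2. Full inhibition would leave you near 11%. A threshold built around human serum assumes a share severalfold too large, and an extract that halves your total is probably affecting other routes or cell health.

Mature HDL keeps the total high by accepting cholesterol largely without ABCA1. Mouse serum might also contain less lipid-poor pre-beta HDL, although that explanation is untested. The numerical range has a narrow evidence base too, so establish your own window:

1. Mix serum with 0.4 volumes of 20% PEG 8000, pellet the precipitate, and use 2.8% supernatant, corresponding to 2% serum.
2. Incubate labelled cells for 16-18 hours either with 0.3 mM cpt-cAMP or without it.
3. Run vehicle and each extract on both sets for the four-hour efflux period, using three or more wells apiece and matching serum-free blanks.
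4. Convert each well to 100 × medium counts / (medium + cell counts) and take off its blank.
5. Subtract the no-cAMP mean from the cAMP mean. Compare this ABCA1 proxy between extract and vehicle, retaining values below zero and listing both totals.
6. Obtain its standard error from sqrt(s1²/n1 + s2²/n2), where s is each condition's standard deviation and n its well count. If both deviations are 0.5 points, triplicates give about 0.4, nearly half your likely window. Use your observed scatter to choose the number of wells and independent runs.
7. Confirm that cAMP raises efflux to lipid-free apoA-I severalfold. A flat serum response alone does not show failed induction.

Since your question concerns the transporter itself, apoA-I would also be a more sensitive screening acceptor. For existing plates that lack unstimulated wells, report total efflux and state that the ABCA1 portion was not measured but is probably minor.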